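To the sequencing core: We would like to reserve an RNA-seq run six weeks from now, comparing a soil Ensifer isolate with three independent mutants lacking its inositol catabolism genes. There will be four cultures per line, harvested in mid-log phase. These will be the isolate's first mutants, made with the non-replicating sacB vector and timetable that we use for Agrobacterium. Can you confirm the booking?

Thank you for the details. Your date borrows a timetable from one organism for a rare event in another. When a procedure starts with such an event, a change of host may stop it altogether, and allowing time for repeats then buys nothing.

All twelve mutant libraries depend on the donor crossing into the genome before it is lost. Within Agrobacterium itself, that can be routine in one strain and undetectable in the next, however many colonies are screened or however strong the counterselection. Nobody knows why. Your Ensifer may be fine, but otherwise you would reach your slot with only the parent.

Please test for integrants by junction PCR before booking. If there are none, check that the isolate supports pVS1 replication and both spectinomycin and sacB selection, then rebuild on that replicating backbone. Place FRT-flanked spectinomycin resistance and sfGFP between 1 kb arms, and sacB and a red chromoprotein outside them. Grow eight transformants overnight without antibiotics, in separate tubes so that your mutants are independent, and plate on minimal medium with spectinomycin and 10% sucrose. Keep green colonies without red. The yield is not established, so book once PCR from outside both arms confirms replacement in lines from three tubes and Flp has removed their cassettes.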